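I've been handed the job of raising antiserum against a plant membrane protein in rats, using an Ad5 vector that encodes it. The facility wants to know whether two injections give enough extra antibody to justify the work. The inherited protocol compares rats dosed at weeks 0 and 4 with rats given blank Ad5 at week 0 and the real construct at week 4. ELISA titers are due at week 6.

Blank Ad5 is itself an immunogen. In mice it usually cuts antibody and CD8 responses to a later Ad5-encoded antigen, so this protocol could oversell two injections. I'll add rats given buffer and then the construct as my main reference. Using mean log titers, two-dose minus buffer-first answers the facility's question, while blank-first minus buffer-first measures the vector's effect. Reports conflict, antibodies occasionally rise, and rats may differ, so I'll check that second contrast with a two-sided test and confidence interval. Any T cell readout would need its own comparison.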